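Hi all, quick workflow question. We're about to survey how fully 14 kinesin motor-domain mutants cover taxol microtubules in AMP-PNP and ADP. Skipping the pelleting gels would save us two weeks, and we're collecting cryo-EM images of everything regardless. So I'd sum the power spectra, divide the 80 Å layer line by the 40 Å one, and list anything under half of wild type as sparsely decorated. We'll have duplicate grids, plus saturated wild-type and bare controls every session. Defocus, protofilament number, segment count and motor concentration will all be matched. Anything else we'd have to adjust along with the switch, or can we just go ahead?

Matching defocus, protofilament number and segment count removes the main imaging reasons for the ratio to differ between samples, and duplicate grids with session controls should expose erratic preparation. What remains is whether a weak 80 Å line means that few motors are bound.

That line works as a decoration gauge because strongly bound wild-type heads sit in the same pose on every tubulin dimer, so each adds coherently to the repeat. Motor-domain mutants need not do this, especially in ADP, where a head can remain attached through flexible contacts without docking. Slight rocking would hardly matter at this spacing, but axial disorder of about 10 Å rms would nearly halve the intensity with no motors lost. A well-covered microtubule could therefore be listed as sparse. Dividing by the 40 Å line cannot correct this, since the tubulin stays ordered, and neither saturated wild type nor bare lattice tells you how a mutant sits. Disorder is only a risk, but these mutations and nucleotides could well produce it.

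The cutoff also needs attention. For randomly distributed, well-docked heads, layer-line power rises roughly as the square of occupancy, so half the wild-type power could mean about 70 percent coverage. Taking square roots after background subtraction brings the scale closer to linear, although patchy binding and the motor's contribution at 40 Å keep it approximate. Even so, a strong line is good evidence of substantial binding. It is the weak lines that are ambiguous, which limits how many gels you need.

Use the spectra as a first pass, with the cutoff applied to amplitude ratios, and keep pelleting for the mutant and nucleotide combinations that fall below it. Run those at the grid concentrations and buffer, alongside wild type and samples without microtubules. If little motor pellets specifically, list the combination as sparsely decorated. If binding is substantial, report it as bound in solution but lacking ordered decoration on the grid. You may save less than two weeks, but the ratio alone cannot support the label.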